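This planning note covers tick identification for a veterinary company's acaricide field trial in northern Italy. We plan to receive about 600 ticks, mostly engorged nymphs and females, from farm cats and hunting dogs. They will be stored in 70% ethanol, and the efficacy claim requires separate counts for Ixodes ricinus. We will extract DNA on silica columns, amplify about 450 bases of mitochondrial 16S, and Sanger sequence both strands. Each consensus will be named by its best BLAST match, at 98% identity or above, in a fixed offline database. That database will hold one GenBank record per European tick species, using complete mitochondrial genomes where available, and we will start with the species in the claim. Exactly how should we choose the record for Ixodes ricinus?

The natural choice is the RefSeq mitochondrial genome labelled Ixodes ricinus. However, completeness and RefSeq status do not establish that the specimen was correctly identified or that its haplotype is typical. With one record per species, your whole count would depend on that one tick.

Host blood should not matter much with tick-directed primers and column purification, ethanol preserves DNA adequately, and reading both strands controls base errors. Other likely ticks, such as I. hexagonus and Rhipicephalus, are well separated at 16S.

The close relative I. inopinatus is harder to dismiss. Your threshold allows 450 × 0.02 = 9 differences, comparable to the separation between haplotypes assigned to these two species. If the chosen genome carried a divergent or inopinatus-like haplotype, ordinary I. ricinus could fall below 98% or match the wrong entry. I do not know that any particular record has this fault, but it can be checked in an afternoon.

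Download all complete I. ricinus mitochondrial genomes and a few dozen 16S records from independent submitters, favouring morphologically identified adults from Italy and neighbouring countries. Add I. inopinatus, including the sequences from its original description, along with I. gibbosus and I. persulcatus. Trim everything to your amplicon without primers, align it, and build a simple distance tree.

Choose the genome that falls inside the main I. ricinus cluster, has no ambiguous bases in the amplicon, and has the smallest median distance to the regional sequences. If none qualifies, use a central, vouchered 16S record covering the whole amplicon. Before freezing the accession and version, run the regional sequences against the finished database to confirm that they return I. ricinus at 98% or above.

I am fairly confident that this will correctly name the great majority of your I. ricinus. Specify in the protocol that near ties and inopinatus-like matches remain unresolved pending a nuclear marker, since mitochondrial sequence alone may not separate the two.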